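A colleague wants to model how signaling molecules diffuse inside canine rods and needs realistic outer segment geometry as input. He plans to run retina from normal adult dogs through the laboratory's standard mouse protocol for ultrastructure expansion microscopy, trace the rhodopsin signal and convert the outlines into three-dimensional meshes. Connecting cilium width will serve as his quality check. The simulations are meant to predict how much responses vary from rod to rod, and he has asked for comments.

The fixation needs changing before any meshes are built. The mouse protocol uses 15 minutes in 4% paraformaldehyde (PFA), after which adult dog outer segments expand with severe damage and uneven swelling. His model would treat those distortions as real differences among rods. For a cylinder, volume goes with diameter squared, so errors in width grow on their way into the simulation.

His quality check would miss this, since connecting cilium width is unaffected.

He should leave the eyecup in 4% PFA for 3 hours and in 2% PFA for another 24 hours. Only afterwards should he take 5 mm punches, peel the retina off the pigment epithelium and expand it. This gives visibly better outer segments at roughly the same fourfold expansion. It remains unclear whether briefly fixed tissue is harmed by dissection or by gel processing, and completing fixation first addresses either.

Unfrozen punches are preferable for geometry, and he should inspect the outer segments themselves before tracing. I recommend approving the project with the extra day of fixation placed ahead of dissection.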